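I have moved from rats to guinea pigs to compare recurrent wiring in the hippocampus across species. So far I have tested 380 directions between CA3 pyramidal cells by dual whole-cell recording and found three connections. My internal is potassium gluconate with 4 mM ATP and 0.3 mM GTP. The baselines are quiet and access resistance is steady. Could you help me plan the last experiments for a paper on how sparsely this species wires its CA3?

First test whether your pipettes hide connections. ATP and GTP spilled during the approach may suppress transmission before you record, so quiet baselines prove nothing about this. In rat CA3, roughly 1% can become 4–5% without them. That evidence is thin, and guinea pigs may differ.

Interleave your internal with an ATP/GTP-free version in separate, matched slices, aiming for about 500 directions each. Keep pressure low and watch for rundown. Divide connections by directions tested, then compare the two rates as a ratio, with intervals clustered by animal. Until then, report only a detection rate and your solution.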